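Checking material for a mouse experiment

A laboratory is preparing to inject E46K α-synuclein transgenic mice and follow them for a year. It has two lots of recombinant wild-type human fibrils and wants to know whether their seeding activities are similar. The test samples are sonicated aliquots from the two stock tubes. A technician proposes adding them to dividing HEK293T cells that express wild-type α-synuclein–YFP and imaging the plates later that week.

These seeds come straight from the stock tubes and have never been through an animal. Recombinant wild-type fibrils readily seed a wild-type reporter, so the technician's choice is sound.

Matching the sequence becomes unreliable with certain brain-derived seeds. E46K fibrils passaged in E46K mice, for example, can go undetected by an E46K reporter, possibly because the aggregates grow too slowly to persist in dividing cells. Such extracts call for a full-length reporter with the accelerating A53T mutation alongside E46K. Here, the genotype of the intended recipients has no bearing on what is in the tubes.

The comparison therefore proceeds as proposed. Prepare the same dilution series from each lot, deliver it to replicate wells, and include wells given vehicle alone. After about four days, divide the total aggregate fluorescence in each well by its cell count. Plot this value against fibril concentration, and compare the lots over the range where the response is above background and still rising. Curves that agree within replicate scatter indicate similar activity in this assay.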